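Surely a trickle of medium cannot change when a bacterium's membrane bursts. In fact, flow detaches some of the bulges that antibiotics produce, and these stop swelling and linger. That probably explains part of a delay which could be credited to a treatment.

Hormone researchers face something similar. Cultured gut glands can detach in buffer lacking magnesium, probably because adhesion depends on it, and their loss can masquerade as increased secretion. In both fields, something comes unstuck mid-experiment and alters the reading.

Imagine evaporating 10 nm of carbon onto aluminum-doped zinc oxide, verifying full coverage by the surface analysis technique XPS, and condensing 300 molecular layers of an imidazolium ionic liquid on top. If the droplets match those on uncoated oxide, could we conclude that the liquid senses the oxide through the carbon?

Carbon is the attached object here, and the condensing liquid is the disturbance. If the coating retreats, the droplets could match simply because both sets touch oxide.

So the conclusion must wait. Ionic liquids can push evaporated carbon aside after it has passed XPS. On indium tin oxide, a 20 nm coat opens by roughly 200 layers, or 100 with one liquid. Whether zinc oxide holds it better needs checking. Deposit a series from 25 to 300 layers, then examine the gaps between droplets by electron microscopy at 20,000–100,000× for bare oxide grains. Compare the two surfaces only at doses where the carbon remains unbroken.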